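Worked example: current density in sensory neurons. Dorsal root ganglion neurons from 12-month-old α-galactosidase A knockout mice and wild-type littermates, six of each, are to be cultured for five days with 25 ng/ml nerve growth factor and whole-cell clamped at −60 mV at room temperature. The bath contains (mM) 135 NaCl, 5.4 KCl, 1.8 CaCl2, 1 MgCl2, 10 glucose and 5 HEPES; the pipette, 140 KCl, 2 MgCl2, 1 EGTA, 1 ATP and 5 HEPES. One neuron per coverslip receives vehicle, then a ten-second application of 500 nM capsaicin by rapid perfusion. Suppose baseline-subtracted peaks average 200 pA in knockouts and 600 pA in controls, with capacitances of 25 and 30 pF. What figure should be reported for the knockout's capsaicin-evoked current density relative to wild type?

Dividing current by capacitance gives 200/25 = 8 pA/pF for knockouts and 600/30 = 20 pA/pF for controls. This normalization was established on ordinary cells, and it assumes that capacitance tracks surface area at about 1 µF/cm². Neurons from old α-galactosidase A knockouts are loaded with globotriaosylceramide, so that assumption deserves a check.

Most of the stored lipid lies in lysosomes, whose membranes are not electrically continuous with the surface and add nothing to the measured capacitance. Some may enter the plasma membrane, but specific capacitance depends mainly on the thickness and dielectric constant of the hydrocarbon core, which change only modestly with composition. To erase the difference, knockout membrane would need 2.5 times the normal capacitance per unit area, which is implausible.

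The method also assumes a compact, well-clamped cell, whereas five days in nerve growth factor produces neurites. However, capsaicin currents are slow and these are small. With a series resistance of roughly 10 MΩ, the voltage errors would be about 2 and 6 mV, slightly understating the control response. Unequal neurite growth could shift the ratio somewhat, but the raw currents already differ threefold while the capacitances differ by only 17%, so normalization has not created the deficit.

Finally, lipid-laden neurons may survive culture and patching less well, changing the mix of cells sampled. Explaining the whole difference that way would require the proportion of capsaicin responders to fall by about 60%. Nothing given indicates this, and it would be evident from the responses already recorded.

The figure to report is therefore about 40% of wild type, a 60% reduction (8 versus 20 pA/pF), for cultured neurons at 500 nM capsaicin and −60 mV. The final value should come from each cell's own current-to-capacitance ratio, summarized by mouse, and may differ slightly from this ratio of means.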